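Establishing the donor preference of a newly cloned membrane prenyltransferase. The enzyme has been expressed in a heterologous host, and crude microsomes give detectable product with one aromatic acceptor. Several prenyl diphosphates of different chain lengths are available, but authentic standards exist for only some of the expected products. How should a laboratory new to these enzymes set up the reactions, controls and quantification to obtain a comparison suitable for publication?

Compare all donors on the same microsome preparation under initial-rate conditions, with the acceptor fixed near saturation. A reasonable start is 100 µL containing 50 mM Tris at pH 7.5 to 8.5, 10 mM magnesium chloride, 200 µM acceptor, 100 µM donor and 10 to 50 µg protein, incubated at 30 °C for 10 to 30 minutes. Establish linearity with time and protein, keeping conversion below 10%. Long-chain donors may need a mild detergent, which should then be constant throughout.

Magnesium can skew the ranking: with microsomal UBIAD1, adding it can favour geranyl and farnesyl transfer but suppress geranylgeranyl transfer. This varies between preparations and may not apply to your enzyme, so check pH and test each donor at 0, 0.1, 1, 10 and 30 mM added magnesium. If optima differ, report rates at each optimum and in one shared buffer.

Stop with methanol containing an internal standard, and extract with ethyl acetate, or hexane for very lipophilic products. Run empty-vector microsomes with every donor, plus boiled, no-donor and no-acceptor controls. The no-donor reaction reveals prenyl donors carried over from the host.

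Identify products by LC-MS/MS, but quantify by UV, because ionisation varies greatly with chain length. Where standards are missing, use a related product with the same chromophore and label the values as estimates. Check recovery with the shortest and longest standards. Radiolabelled acceptor is the alternative if UV is too insensitive, while a new major product needs NMR to establish the prenylation position.

Publish rates from three independent preparations, with detection limits for inactive donors. For accepted donors, fit about eight concentrations and compare apparent Vmax/Km, since rankings at one concentration can mislead. Crude microsomes cannot give kcat unless the enzyme is quantified.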